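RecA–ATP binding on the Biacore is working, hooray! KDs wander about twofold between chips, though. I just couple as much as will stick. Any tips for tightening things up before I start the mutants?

Nice! Twofold between chips is fairly ordinary, and the best improvement is to couple to a fixed target. Try 2000 to 3000 RU, which gives a theoretical ATP Rmax of about 27 to 40 RU. RecA self-associates, so varying the density can change what you're measuring.

- Put wild type on every chip beside the mutants at matched loading, and report each KD relative to it across three independent surfaces.
- Use single-use, neutralised ATP aliquots checked at 259 nm, and keep temperature, salt and magnesium constant (10 mM magnesium is typical).
- Let the baseline settle so loosely associated subunits wash off, then run several buffer injections.
- Cover 0.1 to 10 times KD, subtract reference and blanks, and fit the plateaus. Repeat a middle concentration at the end to catch surface decay.
- Check each prep's A260/A280, since contaminating DNA stimulates hydrolysis. ATPγS is a useful cross-check.

If the scatter persists, or Rmax is only a small fraction of theoretical, try a biotinylated AviTag on streptavidin. Amine coupling exposes RecA to low pH and can modify lysines around the ATP site. Put the tag at the C terminus, since the N terminus forms subunit contacts, and decide before cloning the mutants so you only make them once.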